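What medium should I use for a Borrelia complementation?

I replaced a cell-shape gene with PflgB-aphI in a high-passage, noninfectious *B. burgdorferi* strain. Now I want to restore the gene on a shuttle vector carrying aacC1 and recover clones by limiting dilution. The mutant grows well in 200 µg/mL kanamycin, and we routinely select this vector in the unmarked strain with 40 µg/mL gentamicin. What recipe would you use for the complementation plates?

Cells carrying PflgB-aphI can already withstand roughly four times as much gentamicin as unmarked cells, with inhibition requiring about 80 µg/mL instead of 20. Your routine 40 may therefore grow the uncomplemented mutant.

Use gentamicin at 80 µg/mL or more, together with your usual 200 µg/mL kanamycin. Evidence across strains is thin, so before transforming, expose the deletion mutant itself to a twofold gentamicin series. Choose a concentration that prevents both motility and medium color change in the mutant but sits well within what an aacC1 strain tolerates.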